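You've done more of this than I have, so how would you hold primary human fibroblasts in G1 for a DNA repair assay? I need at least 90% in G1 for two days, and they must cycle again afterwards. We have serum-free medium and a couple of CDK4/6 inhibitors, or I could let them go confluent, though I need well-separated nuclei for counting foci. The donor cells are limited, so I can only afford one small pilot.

I'd use palbociclib, if that's one of your inhibitors, on cells at about 30% confluence in complete medium. Around 0.5 µM usually arrests fibroblasts within 24 hours and keeps the nuclei well separated. Ribociclib at 1 to 2 µM is a reasonable substitute. The main risk is recovery, because arrested cells keep growing and restart less well after several days, so use early passages and keep total exposure to 72 hours.

Spend your pilot on a 96-well imaging plate, with about 2,000 cells per well in duplicate. Compare vehicle, 0.25, 0.5 and 1 µM palbociclib, and 0.1% serum. Fix sets at 24 and 72 hours after a one-hour EdU pulse, and score G1 as EdU-negative nuclei with 2N DAPI content. Wash a third set three times, then give it complete medium with EdU for 48 hours, checking that cell numbers rise too. Take the lowest dose that gives 90% G1 and good recovery. Stain for 53BP1 in the same wells to check background foci.

Low serum is the fallback if recovery is poor. It usually reverses well, but needs about 48 hours to take hold and produces G0 cells, whose repair can differ. If you prefer confluence, replate the arrested cells sparsely into inhibitor. Judge recovery in undamaged cells, since the damage itself can cause lasting arrest.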